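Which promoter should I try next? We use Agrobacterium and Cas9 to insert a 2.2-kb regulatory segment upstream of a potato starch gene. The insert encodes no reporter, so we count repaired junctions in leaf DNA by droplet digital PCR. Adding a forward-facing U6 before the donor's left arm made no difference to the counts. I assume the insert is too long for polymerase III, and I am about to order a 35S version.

Keep U6, and build a donor with it outside the right arm, pointing back through the insert. Placement can separate no benefit from a severalfold gain, whatever instrument counts the events. Length does not rule U6 out, because partial transcription may suffice to open the donor, although that mechanism is unproven. Run left, right and promoterless versions with the same nuclease and guides at least three times. Divide each junction frequency by the promoterless value and advance the winner, since the better end may vary by locus. Simply dropping the promoter risks regenerating no knock-ins.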